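This method is for combining immunofluorescence of histones or DNA repair foci with FISH that needs methanol:acetic acid fixation, such as Cas9-based FISH. In cultured human U2OS cells, applying a 1:1 mixture before the antibodies erases nearly all γH2AX foci after mild damage and about two-thirds after heavy damage. Foci of 53BP1 are fewer and fainter but remain visible, so they cannot vouch for histone staining.

Staining completed on methanol-fixed cells survives the same acid without a crosslinker. Focus counts mostly match those with methanol alone, although 53BP1 counts can run higher after heavy damage. In damaged cells, expect contrast to fall, at worst to about a third, and measured γH2AX–53BP1 colocalization to drop by about a quarter.

The acid probably extracts histones. Staining first may work because bound antibodies stay behind as histones dissolve, or because the acid also spoils epitopes, which matters little once antibodies are attached.

Fix in prechilled 100% methanol for 5 minutes at −20°C, then wash three times in PBS. Block in 1% BSA for 1 hour at 37°C. Apply primary antibodies overnight at 4°C and fluorescent secondaries for 1 hour at room temperature; Alexa Fluor 488 and 555 both work. Only then refix in fresh, ice-cold 1:1 methanol:glacial acetic acid for 20 minutes at −20°C, wash three times in PBS, and proceed to FISH. Set detection thresholds on fully processed samples, and compare conditions only within one protocol.

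Results differ between labs, so check this with your own antibody, comparing counts and contrast with methanol alone, acid before staining and acid after staining. For damage markers, use untreated cells and cells given 1–10 μM etoposide for 2 hours, since mild damage shows losses most clearly. If both orders lose foci, try another antibody or a light crosslink after staining, and confirm that FISH still works.

Staining first also preserves the nuclear pattern of H2B in HEK293T cells, where acid first leaves it diffuse and peripheral. Repair foci remain detectable after the full Cas9-based procedure in U2OS and RPE1 cells, but recount after FISH to catch any further loss. With other histone marks, dyes, 3:1 fixative or primary cells, stain first anyway, since it costs little. Run the check before committing scarce tissue or using heat-denaturing FISH.

Acid first is fine when you need only FISH, or when it matches methanol alone for your antibody. Otherwise, fix in methanol, finish both antibody steps, and then add the acid.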